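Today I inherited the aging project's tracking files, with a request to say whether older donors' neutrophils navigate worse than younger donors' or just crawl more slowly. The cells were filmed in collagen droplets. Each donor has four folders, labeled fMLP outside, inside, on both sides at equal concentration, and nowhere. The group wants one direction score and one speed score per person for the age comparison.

I'm tempted to subtract the both-sides outward velocity, but those droplets may still hold a gradient if collagen adsorbs fMLP. Removing that drift could make weak navigators look blind. The explanation is untested, so I'll inspect and report the drift in each age group.

My direction score will be outward velocity with fMLP outside minus that with none, after checking that the latter is near zero. Inside-only droplets should show inward movement. My speed score will be both-sides speed minus no-fMLP speed. Then I'll compare ages, treating donors as replicates.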